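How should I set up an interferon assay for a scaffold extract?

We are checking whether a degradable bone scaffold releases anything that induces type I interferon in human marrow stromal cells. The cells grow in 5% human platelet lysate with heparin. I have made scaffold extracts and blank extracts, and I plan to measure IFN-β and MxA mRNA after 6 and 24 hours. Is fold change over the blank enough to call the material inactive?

Best answer: Not yet, because your blank may already be stimulated. Human platelet lysate (hPL) can activate IRF3 and raise IFN-β and MxA in glioblastoma cells, and signalling persists at 2.5%. An added signal S gives a fold change of 1 + S/B, so a high baseline B could make an active extract look harmless. The evidence is narrow and does not cover stromal cells, so test yours.

1. Split the culture into hPL and 10% fetal bovine serum (FBS) without heparin. Allow two or three passages as a first guess.
2. Seed both at equal density, adding an FBS plus heparin group, and harvest untreated cells at 6 and 24 hours.
3. In three independent cultures, blot phospho-STAT1, total STAT1 and a loading control, and measure both transcripts. Calculate every 2^(−ΔΔCt) against the FBS blank, since separate references would conceal the shift.
4. Confirm that interferon raises phospho-STAT1 and MxA, and that transfected poly(I:C) induces IFN-β.

Once the FBS baseline is low and stable, test your extracts in that medium. Staying in hPL is reasonable if both media give equally low baselines and similar responses.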